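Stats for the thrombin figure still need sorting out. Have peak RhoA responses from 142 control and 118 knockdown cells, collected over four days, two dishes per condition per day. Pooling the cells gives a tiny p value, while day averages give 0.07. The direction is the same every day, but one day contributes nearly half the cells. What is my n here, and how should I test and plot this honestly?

Your n is four independent experiments, paired by day, assuming the knockdown was done afresh each time. Cells share a dish and dishes share a day's preparation, so the pooled p value greatly overstates the evidence.

Average the cells within each dish, then average the two dishes to get one value per condition per day. Run a two-sided paired t test on those four pairs. Each day then counts equally, which deals with the oversized one. Check whether your 0.07 came from a paired test, because an unpaired one throws away the benefit of the consistent direction. If the effect is naturally proportional, analyse the logs and report a ratio, but decide on that basis rather than by the p value. Avoid Wilcoxon, which cannot go below 0.125 two-sided with four pairs.

A mixed model is a reasonable alternative, with condition fixed and random effects for day, day by condition, and dish. It needs small-sample degrees of freedom, and with only four days it will usually tell you much the same thing.

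Show a SuperPlot, with individual cells as small, faint points coloured by day, the day means as large symbols, and lines joining each day's control and knockdown. Put the mean difference and its 95% confidence interval alongside. The legend could read, "142 control and 118 knockdown cells from four independent experiments, two dishes per condition per experiment; two-sided paired t test on experiment means."

If it stays at 0.07, say that the response shifted in the same direction in all four experiments, and give the effect size, interval and exact p. That is suggestive evidence with an imprecise estimate. If the claim is central, use the spread of the daily differences to plan a confirmatory set of fixed size, rather than adding days until it crosses 0.05. Extra days with 15 to 20 cells per condition will generally buy more than extra cells.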